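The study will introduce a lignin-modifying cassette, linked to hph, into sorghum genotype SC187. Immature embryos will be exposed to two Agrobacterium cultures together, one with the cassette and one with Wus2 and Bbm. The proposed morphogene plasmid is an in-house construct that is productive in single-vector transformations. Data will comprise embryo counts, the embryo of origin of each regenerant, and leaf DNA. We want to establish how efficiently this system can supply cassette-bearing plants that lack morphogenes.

**Rationale.** The plasmid's record will not qualify it as a helper, because a vector that works alone can give no trait plants in a mixed infection. The evidence is limited and concerns Axig1:Wus2 in RTx430. We will therefore compare ours with pGL190, a working helper with PLTP driving Wus2 and Bbm, before production.

**Allocation.** One embryo batch will be split between the two helpers, each mixed with the same cassette culture. Each culture alone will serve as a control.

**Procedure.**

1. Cultures of thymidine-auxotrophic LBA4404 carrying an accessory virulence plasmid will be suspended to OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet. Nine parts cassette culture will be mixed with one part helper.
2. Embryos of 1.5–2 mm will be infected for five minutes, co-cultivated in darkness at 24°C for seven days, and rested for seven.
3. Tissue will mature on 20 mg/L hygromycin, and shoots will root without selection.
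4. Plants will be screened by PCR for the cassette, hph and Bbm. Escapes and morphogene carriers will be discarded. We expect roughly a third to a half of cassette-positive plants to be carriers.
5. Plants sharing an embryo will be distinguished by adaptor-ligation PCR, with wild-type DNA to identify background bands. Plant counts can otherwise overstate events more than twofold.

**Endpoint.** For each helper, efficiency will be 100 times the number of independent, morphogene-free cassette events, divided by embryos infected. With pGL190 and a reporter, roughly 10–12 is expected, although support for this is much weaker in SC187 than in RTx430. Our own first batches will set the planning rate.

**Decision.** If both helpers fail, we will examine delivery, selection, embryos and the cassette before blaming a promoter. If ours does as well as pGL190, we will retain it. If only pGL190 works, production will use pGL190.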